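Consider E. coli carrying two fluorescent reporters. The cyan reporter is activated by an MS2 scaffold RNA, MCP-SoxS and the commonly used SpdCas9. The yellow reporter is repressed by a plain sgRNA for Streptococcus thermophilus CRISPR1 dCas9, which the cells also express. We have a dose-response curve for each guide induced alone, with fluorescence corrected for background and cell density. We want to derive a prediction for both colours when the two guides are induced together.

Fluorescence depends on how much loaded Cas protein reaches each reporter, so we begin with loading.

1. Let D be the free activating dCas9, A its free guide concentration and Ka their affinity. At equilibrium, the complex has concentration Ka·A·D.

2. Ask what else binds that protein. If a repressing guide did so, with free concentration R and affinity Kr, total protein would be D·(1 + Ka·A + Kr·R). The activating fraction would then be Ka·A/(1 + Ka·A + Kr·R). No DNA target appears in this expression. Because plain sgRNA seems to have much the greater affinity, even a targetless one can largely suppress activation on a shared dCas9. In that case, we would give both guides the same MS2 scaffold and repress from downstream of the promoter, where recruited SoxS does not prevent repression.

3. Apply this to the proteins actually present. The repressing guide belongs to the S. thermophilus protein, which is orthogonal to SpdCas9, meaning that each loads only its own guide. The term Kr·R therefore drops out of the activator's balance.

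4. Write the two balances separately. The loaded fractions are Ka·A/(1 + Ka·A) for the activator and Kr·R/(1 + Kr·R) for the repressor, with Kr now describing binding to the second protein. Neither depends on the other guide, so the plain sgRNA can stay as it is.

5. Convert this to fluorescence. If C(x) is the measured cyan curve at activator inducer dose x, and Y(y) is the yellow curve at repressor inducer dose y, the joint prediction is simply C(x) and Y(y). We read each value from its existing curve without a competition correction.

6. Check the prediction with neither inducer, each alone and both at a few doses. Cyan should follow only x, and yellow only y. This equilibrium picture is approximate, and labs have had mixed results with combined circuits, so confirm it in your own cells. If both colours sag, look first at growth and general expression burden.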